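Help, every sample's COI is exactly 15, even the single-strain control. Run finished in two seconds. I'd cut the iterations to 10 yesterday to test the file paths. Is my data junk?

Your data are very probably fine. Ten iterations is far too few for the estimates to move away from their starting value, and 15 is the default starting COI in THE REAL McCOIL, assuming that's what you're running. The two-second finish fits with yesterday's test setting still being in place.

1. Restore the run length. The usual starting point is totalrun = 10000 with burnin = 1000. Check both, since you may have lowered the burn-in for the test too, and it must be well below the total.

2. Move or delete the test output, then rerun under a new filename so you can't read the old summary by mistake. Expect minutes to hours, depending on the numbers of samples and SNPs.

3. Look at the control first. It should come back as 1, with the field samples showing a spread of mostly low values.

4. Plot the traces for a few samples. They should fall from 15 and settle before burn-in ends. If they're still drifting, try 50,000 iterations with 10,000 burn-in, and compare two or three runs with different seeds before reporting.

If it still finishes in seconds with 15 everywhere, the new setting isn't reaching the function or you're loading the old results. Restart R, print the iteration count just before the call, and check the output file's timestamp.

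Only if a full-length run leaves the control high would I examine the input. For the categorical method, samples should be in rows and SNPs in columns, with 0 or 1 for homozygous calls, 0.5 for mixed and -1 for missing. The control should have almost no mixed calls, so a lot of them would point to miscoding, a permissive calling threshold or contamination. If a sample stays high without mixed calls, try a lower, locally realistic maxCOI with the starting value, M0, within it. At low transmission, a generous cap can occasionally inflate single-strain estimates, especially when many calls are missing.

For future path checks, use a separate test switch that also puts "TEST" in the output filename, leaving your real settings untouched.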